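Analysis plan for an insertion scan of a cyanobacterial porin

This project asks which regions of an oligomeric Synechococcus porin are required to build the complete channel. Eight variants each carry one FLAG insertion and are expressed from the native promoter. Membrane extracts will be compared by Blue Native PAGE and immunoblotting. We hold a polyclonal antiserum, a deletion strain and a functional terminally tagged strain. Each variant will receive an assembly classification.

No variant will be classified as defective from antiserum alone, because altered or buried epitopes can conceal a complete channel while smaller species remain detectable.

After verifying membrane delivery and detergent solubility, we will probe paired blots of each extract with antiserum and anti-FLAG. Both will be titrated on native samples and imaged at several exposures, alongside untagged, deletion and terminally tagged controls.

Since both antibodies can fail, every variant will also undergo complementation testing and bilayer recording, with at least 100 insertions over three or more membranes and a deletion control. Conductance will count as evidence of assembly only if it depends on oligomer size.

A specific full-size band on either blot will be scored as "some complex forms," without estimating a proportion. Retained function without that band will be scored as "unresolved," since the complex may be masked, rare or detergent-sensitive, or a smaller form may conduct. "Impaired assembly or stability" will require exclusively smaller forms with both probes and a corresponding functional change. That score will not establish that the site contacts another subunit.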